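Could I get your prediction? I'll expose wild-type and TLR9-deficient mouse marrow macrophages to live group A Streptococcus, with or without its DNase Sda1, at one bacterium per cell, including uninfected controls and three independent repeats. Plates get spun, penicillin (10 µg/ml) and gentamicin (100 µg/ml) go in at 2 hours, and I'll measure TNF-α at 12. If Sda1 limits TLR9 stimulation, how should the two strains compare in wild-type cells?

The first thing I notice is that the bacteria are alive, and group A Streptococcus can kill macrophages through streptolysins O and S. If one strain left fewer cells standing, its wells could contain less TNF-α for reasons unrelated to TLR9. How likely is that here, though? The killing depends strongly on dose and time, and you're starting with only one bacterium per cell. They get two hours, enough for roughly two or three doublings at most, before penicillin and gentamicin stop extracellular growth. That is a mild exposure, and most macrophages should survive it. Also, assuming the strains are otherwise matched, both carry the same streptolysins, and Sda1 is a DNase with no pore-forming activity. Any modest cell loss should be similar in the two groups, so I wouldn't expect survival to drive the comparison.

That leaves the DNA. Sda1 would degrade bacterial DNA that could otherwise stimulate endosomal TLR9, and removing the enzyme would leave more of that ligand intact. **In wild-type macrophages, the strain lacking Sda1 should therefore induce more TNF-α at 12 hours than the strain that has it.** Both should be well above the uninfected controls, because other receptors still detect the bacteria, so the difference may be moderate.

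In the TLR9-deficient cells, that gap should shrink or disappear while some response to both strains remains. Seeing that pattern across your three repeats would tie the Sda1 effect to TLR9.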